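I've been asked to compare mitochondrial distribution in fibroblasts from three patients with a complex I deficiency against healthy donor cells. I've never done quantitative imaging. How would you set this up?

I'd measure the fraction of mitochondrial signal near the nucleus in fixed cells, piloting on one control and one patient first.

1. Use at least three healthy lines, matched for donor age and passage.
2. Grow on #1.5 coverslips to 40% confluence, then fix in warm 4% formaldehyde for 15 minutes.
3. Stain with anti-TOM20, phalloidin and DAPI. MitoTracker uptake can mislead when membrane potential is reduced.
4. Take confocal stacks at 60x with identical, unsaturated settings, imaging 30 cells per line, blinded, in three independent experiments.
5. Run CellProfiler's MeasureObjectIntensityDistribution on sum projections, with rings centered on the nucleus. Record cell area too, since spreading affects distribution.
6. Compare donor averages, because your n is people.

If shapes vary widely, micropatterned coverslips standardize them. Galactose medium can reveal differences that glucose hides.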